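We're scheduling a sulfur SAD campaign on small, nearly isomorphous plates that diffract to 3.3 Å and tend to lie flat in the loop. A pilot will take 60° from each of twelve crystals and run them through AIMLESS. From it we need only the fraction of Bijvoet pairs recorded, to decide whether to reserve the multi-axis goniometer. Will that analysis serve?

Pooling many crystals for a very weak difference signal does raise a question about processing, because slight scaling errors can swamp the difference. That is probably why sulfur data can look empty after AIMLESS yet yield a substructure after phenix.scale_and_merge. Your pilot's anomalous differences may well suffer in this way.

But you are only counting which reflections were recorded. That depends on symmetry, crystal orientation, rotation range and detector geometry. An error of a percent or two in intensity doesn't remove either member of a pair, so it can't change your booking.

Go ahead with AIMLESS. Index the twelve wedges consistently, read the anomalous completeness overall and by shell, and see whether the gaps cluster in one direction. If the flat mounting leaves a persistent missing region, reserve the goniometer.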